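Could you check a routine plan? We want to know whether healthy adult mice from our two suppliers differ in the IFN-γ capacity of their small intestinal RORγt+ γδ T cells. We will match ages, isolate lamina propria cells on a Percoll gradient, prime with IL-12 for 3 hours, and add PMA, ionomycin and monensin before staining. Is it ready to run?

**Reply**

You are asking what cells are capable of, while offering them only one set of cues. When a response depends on a signal that the assay leaves out, it goes uncounted, even though the assay appears to work. Colon sensory nerves, for instance, fire during brief inflation with no detectable help from the peptide substance P. Its contribution emerges with long, high-pressure inflation, probably because that releases more of it.

Your IL-12 well resembles the brief inflation. It will give some positives, but too few, and the shortfall will lie mainly in cells making IL-17 together with IFN-γ. A supplier difference in that subset could escape you.

So change the priming cytokine to IL-23 before you start. It reveals more producers in this population, probably because the cells keep its receptor as they gain the ability to make IFN-γ. Use 40 ng/mL for 3 hours without monensin, then add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin for 3.5 hours. Stain IL-17A too, and report both subsets. Evidence on the size of the advantage is thin, so keep a paired well with IL-12 at 20 ng/mL.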